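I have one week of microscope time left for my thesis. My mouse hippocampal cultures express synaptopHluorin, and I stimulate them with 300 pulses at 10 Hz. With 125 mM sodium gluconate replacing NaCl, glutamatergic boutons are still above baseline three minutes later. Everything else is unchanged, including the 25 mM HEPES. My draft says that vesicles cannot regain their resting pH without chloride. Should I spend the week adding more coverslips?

Spend it on new solutions. Low chloride makes a vesicle's final pH depend on trapped buffer, so unchanged HEPES does not protect your conclusion, and neither will more replicates.

Prepare chloride, gluconate and methanesulfonate salines with 5 mM HEPES and again with 25 mM. In each, measure the plateau, then measure acidification speed under a pH 5.25 MES quench applied right after stimulation.

The evidence is thin, but your plateau will probably vanish in low HEPES or methanesulfonate. If it does and the slowing stays, revise your draft to say that chloride hastens reacidification.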